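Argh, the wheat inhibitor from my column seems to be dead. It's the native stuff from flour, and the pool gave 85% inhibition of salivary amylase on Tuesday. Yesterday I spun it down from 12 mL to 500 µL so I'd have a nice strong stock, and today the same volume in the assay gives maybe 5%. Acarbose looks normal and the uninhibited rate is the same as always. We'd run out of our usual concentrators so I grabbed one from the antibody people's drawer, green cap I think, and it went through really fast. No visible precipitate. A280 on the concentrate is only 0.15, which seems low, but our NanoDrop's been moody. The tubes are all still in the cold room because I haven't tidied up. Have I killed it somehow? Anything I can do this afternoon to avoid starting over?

Your inhibitor is probably alive in the flow-through, so keep every tube. Antibody concentrators are often 50 or 100 kDa, while wheat inhibitors are mostly 12 to 25 kDa. The fast spin and low A280 both fit.

- Read the cutoff printed on the device, then assay the filtrate at Tuesday's volume. Something near 85% inhibition settles it.
- If it's active, concentrate it in a 3 kDa unit, keeping the new filtrate until you've assayed it. If you can't borrow one, it will keep in the cold room for a few days.
- If it's inactive, the protein may be stuck to the membrane. Soak that in 500 µL of buffer with 0.05% Tween 20 for 30 minutes and assay against a matching blank. Check your column side fractions too before starting over.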